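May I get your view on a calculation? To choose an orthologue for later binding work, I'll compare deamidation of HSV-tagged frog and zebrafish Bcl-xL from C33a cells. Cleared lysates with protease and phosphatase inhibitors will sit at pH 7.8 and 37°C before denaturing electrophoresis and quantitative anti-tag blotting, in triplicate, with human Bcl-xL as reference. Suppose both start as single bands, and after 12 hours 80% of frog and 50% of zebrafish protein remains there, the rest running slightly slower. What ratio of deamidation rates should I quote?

Let's start with what the blot sees, which is tagged protein sorted by mobility. Deamidation in the flexible loop of Bcl-xL is known to slow it on denaturing gels, and hours at pH 7.8 and 37°C favour that spontaneous reaction. Without it, we would expect each starting band to stay put or fade, perhaps yielding faster fragments.

Could something else in the lysate make a slower band? Phosphorylation is the best candidate, especially with phosphatases inhibited, but kinases need ATP, which is diluted on lysis and soon consumed. Ubiquitination also needs ATP and gives much larger steps, proteolysis generally speeds migration, and carbamylation needs a cyanate source such as urea. To change our answer, one of these would have to supply a sizeable part of the 20% or 50% shifted, which is unlikely in such a mild buffer. The human reference should show the familiar shift, and phosphatase treatment of an endpoint sample would be an easy confirmation.

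We might also worry that selective degradation hides one form. But the protein missing from the starting band is accounted for in the slower material, and inhibitors are present, so steady total tag signal would settle that.

Now we can do the arithmetic. Deamidation is first order, so we use the logarithm of the fraction remaining, which also makes any second deamidation irrelevant. For frog, k = −ln(0.80)/12 = 0.019 per hour, a half-life of about 37 hours. For zebrafish, k = −ln(0.50)/12 = 0.058 per hour, a half-life of 12 hours. Dividing 50% by 20% gives 2.5, which understates the difference because the zebrafish starting material is depleted faster.

We should quote a zebrafish-to-frog ratio of about 3.1, as apparent first-order rates of gel-resolved deamidation under these conditions. On that criterion, frog is the more stable choice for binding work.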